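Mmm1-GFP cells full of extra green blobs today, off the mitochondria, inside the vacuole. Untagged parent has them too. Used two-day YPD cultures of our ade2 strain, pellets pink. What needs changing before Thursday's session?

Change how you grow the cells, since the strain itself is almost certainly fine. When ade2 cells run short of adenine, as they do after two days in YPD, they accumulate a red pigment in the vacuole that fluoresces strongly in the GFP channel. The pink pellets and the same blobs in the untagged parent both fit. You need extra adenine and young cultures.

Streak both strains now on YPD with added adenine if there's time. On Wednesday morning, inoculate from a fresh, pale colony into synthetic complete medium containing about 100 mg/l adenine, added from a filter-sterilized stock. That evening, dilute heavily so they reach an OD600 of 0.3 to 0.6 at your session. With a doubling time of 90 to 120 minutes, that means starting at roughly 0.0003 to 0.002 for 16 hours at 30°C. Set up three dilutions across that range so one is ready on time.

Don't just refresh today's cultures for a couple of hours. Adenine stops new pigment forming, but what's already there has to be diluted out over many generations. If those cultures are all you have, a tiny inoculum and the same overnight growth will do, though a few old mother cells may stay bright.

On Thursday, spin down a millilitre and check that the pellet is white. Mount the cells in fresh synthetic medium with adenine, because YPD is itself fluorescent. Look at the untagged parent first, using your GFP settings. Its vacuoles should be nearly dark, while the tagged strain should show a few small spots per cell along the mitochondria. Even in healthy cultures, tagged Mmm1 can form spots away from mitochondria in a minority of cells, so leave those out of contact counts and note their frequency.

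If some glow remains, use the least dense culture and a narrower green emission filter if you have one, and score only spots on mitochondria. I wouldn't quantify today's images, as stationary phase changes the mitochondria too. If you'll be imaging this strain regularly, restoring ADE2 removes the pigment for good.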